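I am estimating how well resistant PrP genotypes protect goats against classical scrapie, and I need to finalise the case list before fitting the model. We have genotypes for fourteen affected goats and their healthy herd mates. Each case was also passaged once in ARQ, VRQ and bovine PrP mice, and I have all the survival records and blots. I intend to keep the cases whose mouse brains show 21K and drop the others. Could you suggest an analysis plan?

Rebuild the case list from each isolate's transmission profile and individual blots before you fit anything. Your filter could admit BSE, which gives 21K in some recipients, and discard true scrapie, which often gives 19K in VRQ and bovine PrP mice. Either mistake could bias the apparent protection.

1. Verify that each goat's three mouse groups shared one homogenate. Match every line to its own BSE and scrapie controls, because consistent banding in one line says little about another with the same PrP.
2. Enter one row per positive mouse, coded as 19K, 21K or mixed, and total these by goat and line. Hold any case with 19K as possible BSE for now. Do not delete minority 21K results as contamination.
3. Compute E = P × S for each goat and line. P is the positive fraction after removing negatives lost before day 100. S depends on the positives' mean survival, and equals 1.00 for less than 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 for 600 onwards.
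4. Mark a case as BSE-like wherever E(VRQ) is less than both E(ARQ) and E(bovine). This is the step that catches BSE your band filter would let through.
5. Cross-check the bovine PrP blots. Mostly diglycosylated material supports BSE, and much lighter glycosylation of 19K material supports scrapie. Any RIII results help too, since those mice should show 19K with BSE and 21K with scrapie.
6. Admit only cases for which profile and blots both support scrapie. Refer BSE-like cases to the reference laboratory, and label discordant or poorly transmitting cases inconclusive.

Then fit the model with and without the inconclusive cases, because low titre can distort profiles and might itself vary with genotype. The classification has a narrow evidence base and has not been tried on coinfections, so confirm that it sorts your controls correctly.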